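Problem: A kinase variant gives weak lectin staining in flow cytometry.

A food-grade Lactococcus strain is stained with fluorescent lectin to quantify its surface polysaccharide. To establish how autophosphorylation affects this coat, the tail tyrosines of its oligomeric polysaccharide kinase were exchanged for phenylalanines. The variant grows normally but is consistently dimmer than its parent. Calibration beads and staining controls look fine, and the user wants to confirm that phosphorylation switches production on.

Most people first run a phosphotyrosine blot, see no band, and consider the matter settled. That shows the phosphate is gone, but not that the protein behaves as unphosphorylated. Tail hydroxyls can fasten adjacent subunits together, and either removing or phosphorylating them can undo the fastening. Dim cells could therefore mean that phosphorylation switches production off.

To resolve this, return to the native tail.

1. Make a Walker A lysine-to-alanine kinase mutant. Avoid a deletion, since export may need the protein itself.
2. Make a phosphatase deletion and a strain with both changes.
3. Stain all three beside the parent, and verify with a carbohydrate assay.
4. Check kinase abundance, and confirm that phosphotyrosine seen in the phosphatase deletion disappears in the double mutant.

A brighter inactive-kinase strain and a dimmer phosphatase deletion indicate inhibition, while the converse indicates stimulation. The double mutant should resemble the inactive kinase. Evidence for misleading tail mutants comes from one organism, so let these strains decide whether yours is a valid mimic.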